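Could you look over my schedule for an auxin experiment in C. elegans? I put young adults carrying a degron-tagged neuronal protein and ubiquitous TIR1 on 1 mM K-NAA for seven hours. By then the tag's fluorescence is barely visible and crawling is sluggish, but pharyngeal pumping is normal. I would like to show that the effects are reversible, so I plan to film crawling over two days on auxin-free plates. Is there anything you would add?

What catches my eye is that pumping left your schedule on the strength of one measurement at seven hours. It may respond more slowly than crawling, and your protein could stay depleted for days. You could end up declaring recovery in worms whose feeding is getting worse.

Your priority is a continuous-exposure series for both behaviours, spanning about 1 to 24 hours. Offset the starts so that every group is the same adult age when scored. If pumping drops only after hour seven, its normal rate at transfer was to be expected.

Then follow fluorescence after your usual pulse. Should it remain low beyond pumping's onset time, a decline off auxin is plausible. If it returns poorly, try the shortest exposure that still slows crawling.

Keep both assays at 0, 24 and 48 hours after transfer, with age-matched controls, and give each its own verdict. A late defect with incomplete protein return would not prove lasting damage.

Finally, compare untreated tagged worms with and without TIR1, since degradation without auxin can shift your baseline.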